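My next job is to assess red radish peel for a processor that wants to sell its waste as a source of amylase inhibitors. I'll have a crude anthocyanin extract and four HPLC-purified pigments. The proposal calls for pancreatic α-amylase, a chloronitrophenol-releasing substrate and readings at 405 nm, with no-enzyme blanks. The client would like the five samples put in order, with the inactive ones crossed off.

What catches my eye is that plant pigments would be crossed off on the strength of a color reading. Black carrot extract and several of its HPLC isolates give blanked rates no lower than the control at 12.5–50 µM, while the extract and at least one of those isolates inhibit by calorimetry at 100 µM. The gap could come from optical interference, or from the two methods using different amounts of inhibitor and enzyme. I can't assume that radish behaves the same way, and some samples may really be inactive, but neither blanks nor purification will settle that.

I'll begin by verifying the anthocyanin concentration of all five. For the optical runs, they'll get an hour at assay pH and a ceiling of 50 µM, since anthocyanins absorb at 405 nm.

With labs reporting mixed results, I need to see how my own samples affect the readout. I'll make 0–35 µM chloronitrophenol curves with and without each sample at its working strength, matching the pH. Where slopes differ, I'll try dividing the absorbance rate by the slope in that sample, treating the answer as tentative.

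Every sample with a flat or raised rate then goes to the titration calorimeter, even if its curves overlap perfectly. This is where the budget matters most. I'll load about 1 mM substrate at 37 °C, with or without 100 µM anthocyanin, deliver enzyme in a single shot to about 5 nM, and follow the power back to baseline. A weaker initial signal that lasts longer means inhibition.

To get one comparable list, I'll run the remaining samples and cyanidin-3-glucoside with that same dose, enzyme, substrate and pH. This yields an order at 100 µM, without inhibition constants. Radish pigments get no advance credit for being acylated, as labs disagree even on whether acyl-rich black carrot extract beats that reference.

I'll add calorimeter time to the quote and cross nothing off until those runs are done.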